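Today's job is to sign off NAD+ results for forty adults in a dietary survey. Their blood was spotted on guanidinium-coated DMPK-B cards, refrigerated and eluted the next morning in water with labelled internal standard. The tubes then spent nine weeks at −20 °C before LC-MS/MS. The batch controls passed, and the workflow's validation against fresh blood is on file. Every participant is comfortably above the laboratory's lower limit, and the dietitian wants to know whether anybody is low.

The guanidinium coating is what matters on this sample sheet. Nine weeks frozen in water would worry me if the blood had been collected on untreated or detergent-coated paper. Enzymes probably survive on those cards and make NAD+ from related metabolites once they are wet again. Readings can then reach about one and a half to nearly three times their starting value, even at −20 °C, which is enough to conceal a deficiency.

Guanidinium denatures proteins, and collecting on it prevents that increase, as does bringing an eluate to 67% acetonitrile before storage. These samples were protected from collection onwards, so I have no reason to discount them.

Coated cards can still lose about a fifth of their NAD+ over a month in the refrigerator, but ours waited only one night. The controls and validation are also in order.

I will compare each concentration with the lower limit in the usual way, release the values as measured and tell the dietitian that nobody tested low.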